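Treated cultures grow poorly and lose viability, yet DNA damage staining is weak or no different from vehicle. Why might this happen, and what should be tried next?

My best bet is that the treatment stops the cells cycling or kills them by a route other than DNA breaks. Markers such as γH2AX depend heavily on replication, so arrested cultures can stain as weakly as vehicle even when some damage is present.

- Fewer cells may be in S phase. Pulse with 10 µM EdU for 30 to 60 minutes and compare damage within matched cell cycle gates.
- Toxicity may be unrelated to DNA damage. Titrate the dose with solvent held constant, ideally at 0.1% or less for DMSO, and check a direct readout of target activity.
- Damaged cells may be gone by harvest. Sample earlier, collect floating cells, and use cleaved caspase-3 to exclude apoptotic γH2AX.
- The marker may miss the lesion. An alkaline comet assay detects single-strand breaks and abasic sites, and adding Fpg reveals oxidised purines.
- The stain may be failing. An hour or two of 10 to 25 µM etoposide should give clear γH2AX, and otherwise fixation or antibody needs attention.

I'd run one experiment with three doses at 2, 6 and 24 hours, measuring EdU, DNA content, γH2AX and viability alongside etoposide. Damage that precedes death supports a genotoxic mechanism. If cells arrest or die first and comets stay negative, look at mitochondrial or metabolic toxicity, and test whether a second compound or target knockdown reproduces the effect.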